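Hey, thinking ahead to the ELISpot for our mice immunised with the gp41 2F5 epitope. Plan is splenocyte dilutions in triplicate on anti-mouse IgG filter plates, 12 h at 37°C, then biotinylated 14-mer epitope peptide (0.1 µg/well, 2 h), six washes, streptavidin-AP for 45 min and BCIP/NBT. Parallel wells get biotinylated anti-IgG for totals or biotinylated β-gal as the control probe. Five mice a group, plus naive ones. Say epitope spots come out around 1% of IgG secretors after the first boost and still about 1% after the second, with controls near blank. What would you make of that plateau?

I'd take it as a real plateau in the epitope's share of the response. The mice make IgG-secreting cells against the peptide, but the second boost hasn't enriched them beyond about one in a hundred, assuming you harvest at the same interval after each boost.

The thing I'd wonder about with a flat number is an assay ceiling, but your setup makes that unlikely. The plate captures IgG around each secreting cell whatever its specificity, so other cells aren't competing for a limited antigen coat. The probe is plentiful too: 0.1 µg of a 14-mer is roughly 50 pmol, or about 0.5 µM in 100 µl. Crowding could merge spots, especially in the total IgG wells, but your dilution series lets you count where spots scale with cell input. Near-blank β-gal and naive wells also argue against the 1% being a background floor.

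A steady share is biologically reasonable. Each boost can recall a similar burst of short-lived plasmablasts, and cells responding to the rest of the immunogen can expand alongside yours. If total IgG secretors rise, the same 1% means more epitope-specific cells, which you'll see directly from the counts you're already collecting.

I'd plot each mouse's percentage alongside its specific spots per million splenocytes, and report that the second boost maintained the epitope-specific fraction without detectably increasing it.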